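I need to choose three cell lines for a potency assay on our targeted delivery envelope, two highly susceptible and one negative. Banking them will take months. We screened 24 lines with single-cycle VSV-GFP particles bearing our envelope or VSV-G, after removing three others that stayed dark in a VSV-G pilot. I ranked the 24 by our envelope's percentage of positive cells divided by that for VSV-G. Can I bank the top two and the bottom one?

Hold off on banking, because that ranking could select mediocre lines. One that admits VSV-G at a tenth of the usual efficiency gains a tenfold advantage without admitting your envelope any better. Meanwhile, your three pilot failures may be blocked only at VSV-G entry and could be highly susceptible to yours.

1. Run all 27 lines at equal cell numbers with your envelope, VSV-G and another broadly active control that uses a different receptor, all on the same core. Verify each stock on a fixed susceptible reference line.
2. Include replicate, dose-matched envelope-free wells to establish a threshold for each line.
3. Revisit negatives at about 72 hours. Dilute saturated conditions tenfold, and further if required.
4. Accept a line when any of the three envelopes reproducibly clears its threshold. Your own envelope counts, since its signal shows that the core functions.
5. Leave lines that respond to nothing unresolved. You would need an independent entry assay to locate their block.
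6. For each envelope, turn the positive fraction p into m = −ln(1 − p), then obtain T = (m − m_background)/v using stock volume v. Rank by log10(T_line/T_reference) for the same stock. Record nondetections as upper bounds and give VSV-G its own column.
7. Choose the two lines with the highest reproducible scores for your envelope. If either admits yours alone, confirm specificity with a blocking antibody or receptor knockdown.
8. Choose a negative line that resists your envelope but responds strongly to another, so that you know it could have reported entry.

The evidence for this approach comes from only a few resistant lines with replicating VSV, where entry blocks were inferred, and the score is a proposed convention. It cannot promise that your pilot failures will respond, so let the rerun decide, and repeat the finalists on a fresh passage before banking.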